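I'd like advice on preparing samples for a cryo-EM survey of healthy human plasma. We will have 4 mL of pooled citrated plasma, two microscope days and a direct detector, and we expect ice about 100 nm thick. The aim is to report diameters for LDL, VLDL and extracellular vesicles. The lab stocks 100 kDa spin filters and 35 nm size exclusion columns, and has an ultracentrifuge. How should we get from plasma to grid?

You are asking one preparation to serve targets of several sizes, and the smallest is not much bigger than the material around it. In any projected image, that material piles up over the target and blurs its outline. Cleaning by size has its own cost, since a cut generous enough to remove all the clutter tends to take the smallest target too.

Here the clutter is soluble protein. In undiluted plasma at your ice thickness, roughly fourteen albumin molecules overlap each LDL. With either of your quick methods you would record too few LDL, and an overall diameter that is too large.

The 100 kDa filter keeps immunoglobulins, fibrinogen and some albumin, so even washed retentate gives discernible VLDL, occasional small vesicles and merely putative LDL. The 35 nm column clears that background, but depletes LDL and HDL.

I would therefore divide the pool. Run one portion through the column for VLDL and vesicles, and take pilot movies at 0.55 nm pixels, −5 µm defocus and about 32 electrons/Å². Score filled spheres of 30–80 nm as VLDL, and require a bilayer for a vesicle. Use the other portion to pilot an LDL isolation by density ultracentrifugation, or send it for NMR sizing, and report those diameters separately.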